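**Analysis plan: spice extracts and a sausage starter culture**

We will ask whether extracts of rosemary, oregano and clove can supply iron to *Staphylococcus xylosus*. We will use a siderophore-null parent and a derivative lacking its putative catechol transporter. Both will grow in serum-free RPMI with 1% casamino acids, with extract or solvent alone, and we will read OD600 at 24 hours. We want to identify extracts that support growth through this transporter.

Before testing any extract, establish conditions in which the parent cannot grow without an added ligand. In this medium, siderophore-null *S. aureus* and *S. lugdunensis* obtain iron through their Sst catechol transporter with no ligand supplied, so parents grow while transporter mutants often fail. The same behavior here could hide a useful extract or make an inactive one look transporter-dependent. Because *S. xylosus* is untested, we will begin with a check.

1. Reserve one lot of casamino acids for the whole study.

2. Wash both strains and grow replicate cultures without extract, with and without casamino acids, each with and without 20 µM FeCl₃.

3. Act on the pattern. If both strains grow only with added iron, keep the medium. If both grow well without it, restrict iron further. If the parent outgrows the mutant even with iron, look for another defect before continuing. If iron closes a gap between them, confirm the transporter's role by complementation and try serum restriction. If that gap depends on casamino acids, we can also try omitting them and rechecking.

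4. Where restriction is needed, titrate heat-inactivated horse serum across a range that includes 0.05% and 0.2%, the amounts used for *S. lugdunensis* and siderophore-null *S. aureus*, respectively.

5. Accept a medium only when neither strain grows without ligand, both grow with excess iron, and a known catechol such as norepinephrine rescues only the parent. Include these controls on every plate.

6. For each strain, calculate the response as OD with extract minus OD with solvent alone, after subtracting matching cell-free blanks. Comparing the strains only in extract wells would count any existing gap as an extract effect.

We will advance extracts that reproducibly raise the parent's OD, but not the mutant's, in the accepted medium.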